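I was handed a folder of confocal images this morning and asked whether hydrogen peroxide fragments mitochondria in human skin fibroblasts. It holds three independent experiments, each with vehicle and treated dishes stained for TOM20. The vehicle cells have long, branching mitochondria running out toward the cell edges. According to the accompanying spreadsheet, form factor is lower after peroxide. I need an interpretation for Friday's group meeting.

I first want to know what shape the score starts from. Form factor is perimeter²/(4π × area), so it cannot meaningfully fall below the circle's value of 1. It becomes ambiguous when controls are already dots, since buds and constrictions can then push it upward during fission. In that case I would need a separate size measurement to tell which way things had gone.

These vehicle cells have long, branching tubules. Breaking those into short pieces lowers the score, so the ordinary reading applies and I have no reason to book electron microscopy.

I will overlay the masks on some raw images to make sure that dim tubules have not been chopped up by thresholding, and confirm that both groups were processed identically. Then I will average within each cell and compare treated with vehicle dishes within each experiment, giving me three paired replicates.

If the decrease holds, I will report on Friday that peroxide fragmented the network, and show representative images beside the plot.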